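Can a clean sequencing read hide a mutation? In the cattle bacterium Mycoplasma bovirhinis, primers based on the reference strain miss a divergent second version of the gene parC. Mutations found only there go unreported. Even enormous amplification cannot reveal a variant that is never recognised.

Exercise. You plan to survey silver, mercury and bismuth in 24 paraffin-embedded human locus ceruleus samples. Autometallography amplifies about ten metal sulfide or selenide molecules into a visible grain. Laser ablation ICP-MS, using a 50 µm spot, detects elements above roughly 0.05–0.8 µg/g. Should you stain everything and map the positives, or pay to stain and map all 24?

Solution. The first design makes a selective amplifier responsible for finding every variant, so its count will run low. Like the primers, the stain amplifies only what it recognises. Metal in other compounds, like the second gene, would be recorded as absent.

Choose the second design, with adjacent sections scored independently. As a provisional guide, half or more of stain-negative cases in this nucleus show metal, most commonly silver. Chemical form probably outweighs sensitivity. Some cases only stain, so screening in reverse also fails. In double positives, maps merely suggest what the grains contain. Remove silver from another section with potassium cyanide, observing cyanide precautions, and then stain. Loss of grains supports silver, while persistence points to mercury or bismuth.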